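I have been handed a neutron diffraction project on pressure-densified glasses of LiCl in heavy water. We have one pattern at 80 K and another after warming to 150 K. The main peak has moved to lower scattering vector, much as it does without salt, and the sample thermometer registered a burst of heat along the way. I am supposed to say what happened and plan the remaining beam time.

Neutrons leave me with the same ambiguity as X-rays. The glass might have switched amorphous phases, or it might have gained enough mobility to relax out of its compressed structure. Either would release heat and give these endpoints.

I therefore need calorimetry on matching samples, with pure heavy water and a concentrated solution as references. I will take them to 175 K at 1.9 GPa, decompress to 0.15 GPa at 140 K, and quench. Each gets a scan ending between the first exotherm and crystallization, 30 minutes near 128 K, cooling and a rescan.

Does the dense state still have a separate, lower glass transition? If so, polyamorphism is supported, however large the rescan step is. If both states share the concentrated solution's single large transition, I will favor relaxation.

The beam time should go to patterns every 2 K, to distinguish a jump with coexisting peaks from gradual drift. Overlapping peaks can imitate drift, so both instruments must agree. Findings vary among groups, and deuteration may shift the temperatures, so I must check the distinction on our references.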